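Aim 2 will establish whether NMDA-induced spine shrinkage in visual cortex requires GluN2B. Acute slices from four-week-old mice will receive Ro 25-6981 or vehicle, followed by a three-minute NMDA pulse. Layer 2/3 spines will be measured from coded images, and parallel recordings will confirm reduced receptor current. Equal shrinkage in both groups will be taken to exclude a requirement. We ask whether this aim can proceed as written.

Review: Scoring bias is the standard concern with such small structures, and coding the images answers it. My concern is that the aim verifies the loss of one activity and then treats the whole molecule as gone. A drugged protein keeps many of its contacts, and these can decide the outcome. Starvation and inhibitors both silence the kinase complex mTORC1, for example, yet have opposite effects on another complex's recruitment to lysosomes, possibly because the drugged kinase stays parked there.

Here the receptor stays in the membrane, conducting less but still binding agonist. In hippocampal CA1, that binding and the GluN2B tail drive shrinkage without ion flow, and shrinkage is intact even when Ro 25-6981 halves the current. Should cortex work similarly, the recordings would look reassuring while the aim excluded a subunit that is actually needed.

Please base the test on competition at the glutamate site, in place of allosteric inhibition. Apply 2 µM conantokin-G for 40 minutes before recording and throughout imaging, with matched vehicle slices. Since this dose comes from hippocampus, use your recordings to verify its activity in cortex. Then add D-APV and MK-801 groups to settle whether the concern applies: if cortical shrinkage also needs binding but not current, the first should abolish it and the second should leave it intact.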